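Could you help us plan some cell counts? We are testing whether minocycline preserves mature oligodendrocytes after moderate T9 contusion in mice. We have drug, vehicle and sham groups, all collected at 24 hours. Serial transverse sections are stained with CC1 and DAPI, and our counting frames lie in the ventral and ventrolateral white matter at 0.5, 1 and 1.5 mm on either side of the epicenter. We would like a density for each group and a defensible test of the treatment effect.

You can count CC1-positive cells as mature oligodendrocytes in this design.

I looked first at where your frames sit. A day after contusion, CC1 can also appear in grey matter neurons close to the lesion. That would inflate a grey matter count despite perfectly normal shams, and those cells would need a lineage marker such as SOX10 to confirm them. Your frames are confined to white matter, where CC1 still serves after injury, so the slides are suitable as they are.

Here is how I would proceed.

1. Conceal the treatment labels from whoever does the counting.
2. Locate each epicenter by one rule, such as the section with the least spared tissue, and measure your distances from it. Use equivalent spinal levels in the shams.
3. Outline the ventral and ventrolateral tracts consistently, and space the frames evenly from a random start. Decide beforehand how to handle folds, tears and haemorrhage.
4. Acquire stacks with the same settings for all groups. Count a cell when CC1 surrounds a DAPI nucleus that first comes into focus within your counting depth, and obey the frame's inclusion and exclusion edges.
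5. Divide the count by the sampled volume to obtain a density for each mouse at each distance. Record the outlined area too, because swelling can lower density without any loss of cells.
6. Compare minocycline with vehicle in a model that includes treatment and distance and accounts for repeated measurements within each mouse. Your sample size is the number of animals. The shams supply the uninjured reference.

Show the individual animals and the treatment difference with its confidence interval. If the treated mice retain more cells, and swelling does not account for the difference, you can report better preservation of mature oligodendrocytes in the sampled white matter at 24 hours.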